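The logrank test is meant to tell whether two groups differ in survival. In nematodes kept at 25°C, however, a change of bacterial diet can prevent early deaths while leaving later mortality similar or slightly worse. The test accumulates differences over all ages, and may find nothing.

Any summary of unlike parts has this weakness. Those that stay still weaken the signal, and those that move the other way erase it.

**Worked case**

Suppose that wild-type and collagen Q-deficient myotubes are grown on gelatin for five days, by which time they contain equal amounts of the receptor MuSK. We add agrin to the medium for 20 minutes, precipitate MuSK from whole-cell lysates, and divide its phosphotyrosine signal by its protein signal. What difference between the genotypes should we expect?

Just as the survival test gathers all ages, the precipitate gathers MuSK from all locations, although agrin meets only the molecules on the surface. Fewer exposed receptors can offset stronger activation of each, much as late deaths offset early survival.

The analogy cannot say which way the surface pool moves. Limited culture evidence indicates that it falls to roughly three-fifths of normal without collagen Q, while phosphorylation per surface receptor rises. Expect similar ratios, then, which would wrongly suggest unaltered activation.

Survival records can be replotted by age, but a lysate retains no record of location, so extra dishes are needed. Treat intact, unstimulated cultures with membrane-impermeable biotin, quench, lyse and capture with streptavidin. Measure captured MuSK against transferrin receptor, and express this and phospho/total relative to wild type. If these were 0.6 and 1.0, activation per surface receptor would be 1.0/0.6, or about 1.7. Report all three values.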